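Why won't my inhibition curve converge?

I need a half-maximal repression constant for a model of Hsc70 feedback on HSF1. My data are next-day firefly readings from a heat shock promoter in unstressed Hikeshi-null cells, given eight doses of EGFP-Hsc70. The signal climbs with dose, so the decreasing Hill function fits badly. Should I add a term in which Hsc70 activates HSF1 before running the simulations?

Hold off on that term, because this titration cannot supply your constant. The horizontal axis should represent nuclear Hsc70, but without Hikeshi most of what you added remains outside the nucleus, even when overexpressed. The vertical axis is also ambiguous:

Light ∝ luciferase synthesis rate × active enzyme lifetime.

Your model assigns every change to synthesis. Yet firefly luciferase is a cytoplasmic Hsc70 client, so a longer lifetime could produce your upward slope with HSF1 unchanged.

Repeat the series with a classical nuclear localization signal on the chaperone, keeping the original and an export-tagged version as controls. Divide each reading by that from constitutively expressed firefly of the same variant at the same dose. Fit this ratio against imaged nuclear EGFP, which gives a constant in relative units, and verify that HSPA1A mRNA falls too.

The lifetime explanation still needs testing. Compare constitutive luciferase with and without two hours of 25 μg/ml cycloheximide. If your original construct improves retention while HSF1 target transcripts stay flat, model enzyme stabilization. Consider activation only if those transcripts increase.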